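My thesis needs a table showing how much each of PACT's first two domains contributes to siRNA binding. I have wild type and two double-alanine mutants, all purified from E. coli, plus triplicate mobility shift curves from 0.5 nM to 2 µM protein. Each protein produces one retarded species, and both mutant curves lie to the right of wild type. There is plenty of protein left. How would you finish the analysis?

I would spend some of that protein confirming that all three complexes have the same composition. In PACT's relative TRBP, a disabled domain can yield a weaker-binding but larger complex, apparently through multimerization, while still giving one band. PACT appears to bind as a stable dimer and may well be unaffected, but this can depend on preparation and buffer.

Begin with a shared gel containing low and high concentrations of every variant, and note any mutant that migrates more slowly.

Put most of your effort into gel filtration. Choose at least three points along each binding transition, load those protein-siRNA mixtures, and find PACT in the fractions with an antibody. Inject free protein and free siRNA too, as the duplex elutes earlier than its mass predicts. Turn to light scattering if you cannot assign a stoichiometry.

If the peaks hold steady and agree, fill your table using ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Comparing a dimer with a dimer is legitimate. If a mutant's mass drifts upward, enter its apparent Kd and size range instead, and test monomeric single domains for an independent estimate.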